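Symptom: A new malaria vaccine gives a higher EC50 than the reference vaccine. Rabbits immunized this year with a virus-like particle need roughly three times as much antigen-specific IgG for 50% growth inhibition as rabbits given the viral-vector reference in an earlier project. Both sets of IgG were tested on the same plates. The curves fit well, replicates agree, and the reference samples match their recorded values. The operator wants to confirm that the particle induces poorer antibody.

Likely cause: Vaccine and cohort cannot be separated in these data. An identical regimen can yield two- to threefold differences in potency per microgram between cohorts, and further assays of these samples will retain any such difference. Evidence for this is limited, the cause is unknown, and matching breed and schedule is not a proven remedy.

Remedy: Immunize a fresh reference group alongside the particle group.

1. Randomize one batch of rabbits among particle, reference and negative controls. Use one facility, one period and equal intervals from final dose to bleed. Repeat the original reference regimen.

2. Set an equivalence margin beforehand. Choose n per group so that t × s × √(2/n) is well below the margin's log, where s is the between-animal standard deviation of log EC50 and t is Student's critical value.

3. Quantify all samples together against one tag-free antigen. Convert ELISA units to mass by regression against affinity-purified specific IgG.

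4. Titrate purified IgG from every new rabbit, balancing groups across plates. Include individual archived samples as a separate group, never pooled with the fresh reference.

5. Multiply each well's total IgG concentration by that rabbit's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate one EC50 per rabbit. Report animals that never approach 50% inhibition as lower bounds.

6. Report the geometric mean EC50 ratio and confidence interval from the concurrent groups only. A nonsignificant difference does not establish equivalence.

7. Compare the archive with its original results to check for drift or storage damage. If it passes, a gap between the archive and the fresh reference suggests a cohort or vaccine-lot effect.

If new immunizations are impossible, report the present result as exploratory. A cohort shift could have created the gap or concealed part of a larger one.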